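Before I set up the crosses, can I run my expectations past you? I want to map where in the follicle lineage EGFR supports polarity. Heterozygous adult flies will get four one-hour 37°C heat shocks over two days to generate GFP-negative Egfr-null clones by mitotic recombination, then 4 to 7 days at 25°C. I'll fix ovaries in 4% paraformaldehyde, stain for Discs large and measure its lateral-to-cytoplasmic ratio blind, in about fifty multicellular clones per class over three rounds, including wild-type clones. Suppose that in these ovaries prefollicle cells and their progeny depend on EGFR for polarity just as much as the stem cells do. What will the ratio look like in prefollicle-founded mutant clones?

Recombination removes the functional gene, but the founding cell still inherits receptor and mRNA from its heterozygous parent. Could that keep your clones polarised? It would have to last four to seven days, whereas active receptor generally turns over in hours, and each division roughly halves what remains. Even an eight-cell clone has only about an eighth per cell before any degradation, so carryover is unlikely to protect your multicellular clones.

Given equal dependence on EGFR, I'd expect the ratio to fall towards one as Discs large leaves the lateral membrane. Prefollicle-founded mutant clones should sit clearly below wild-type clones and look much like stem-cell-founded mutants. Go ahead with the crosses.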